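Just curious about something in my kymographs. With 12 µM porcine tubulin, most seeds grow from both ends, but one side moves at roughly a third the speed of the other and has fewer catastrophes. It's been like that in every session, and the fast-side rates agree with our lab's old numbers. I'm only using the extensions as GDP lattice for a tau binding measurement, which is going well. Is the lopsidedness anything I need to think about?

No, that's normal microtubule polarity. The fast side is the plus end, and the slow side is the minus end, which typically grows at about a third of the speed and has fewer catastrophes. Growth from both ends is expected at 12 µM porcine tubulin, and the match with your lab's old rates suggests the assay is behaving well.

Both extensions are GDP lattice behind their small GTP caps, so you can use either for tau binding. Just leave the seed and the last few hundred nanometers at each growing tip out of your measurement, since tau is sensitive to the lattice's nucleotide state. The lopsidedness also gives you a free polarity marker, should you ever want one.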